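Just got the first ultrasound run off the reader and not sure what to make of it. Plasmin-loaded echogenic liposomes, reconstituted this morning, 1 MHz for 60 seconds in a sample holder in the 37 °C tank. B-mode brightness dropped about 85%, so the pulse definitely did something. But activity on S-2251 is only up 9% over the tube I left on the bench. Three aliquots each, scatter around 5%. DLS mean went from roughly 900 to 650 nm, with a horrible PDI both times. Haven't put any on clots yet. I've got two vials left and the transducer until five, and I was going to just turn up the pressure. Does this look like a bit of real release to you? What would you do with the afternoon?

Not convincingly. A 9% rise is borderline with that scatter, and the bench tube wasn't warmed. Dimming shows gas loss, which can happen without release, and that DLS is uninterpretable. But S-2251 may already reach trapped plasmin, hiding real release. Preparations differ, so check before raising the pressure.

- First, assay this morning's leftovers with and without 0.5% Triton, each with and without excess α2-antiplasmin, checking free plasmin likewise. The inhibitor stays outside, so activity surviving it only without Triton indicates trapped plasmin. No antiplasmin? Spin at 14,000 g for 20 minutes and assay both fractions with Triton. Save both vials if almost everything is free.
- Otherwise, open one and run triplicates of tank sham, ultrasound and Triton, plus insonated free plasmin. Match timings, since plasmin digests itself. Spin and assay supernatants. Release is ultrasound minus sham, divided by Triton minus sham.
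- If release is small, try two higher pressures on fresh aliquots, since exposed ones have lost their gas.

Keep the last vial dry for clots once a setting works.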